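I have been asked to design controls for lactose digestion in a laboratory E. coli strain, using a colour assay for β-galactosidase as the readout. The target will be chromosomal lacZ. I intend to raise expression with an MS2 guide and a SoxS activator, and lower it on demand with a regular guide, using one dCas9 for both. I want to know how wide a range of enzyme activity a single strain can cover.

I should settle the guide architecture before trusting any range. In plasmid reporters, inducing a regular sgRNA sharply reduces MS2-based activation even with no target. When both guides address one gene, activation is very weak without any sgRNA induction. If that carries over, I could wrongly conclude that lacZ hardly activates.

The fix in those reporters is to use the same MS2 scaffold twice. Activation returns, and the guide placed downstream of the promoter still represses, even while recruiting SoxS. I'll put my activating site upstream and my repressing site inside lacZ.

Native genes remain an open question, and even the reporter results differ between labs, so I need my own test. I'll make a control with silent changes that remove the repressing site, then assay both strains with neither guide, each alone and both induced. It fails if the repressor lowers activation in the control, or if the original strain activates much less than the control with the repressor uninduced.

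I'm starting with matched scaffolds, and will adopt them if they pass and repress lacZ sufficiently.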